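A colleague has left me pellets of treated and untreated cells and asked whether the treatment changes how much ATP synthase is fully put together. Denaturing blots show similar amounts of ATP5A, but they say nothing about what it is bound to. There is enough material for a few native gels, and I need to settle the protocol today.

I will be counting loose F1 as unfinished enzyme, so my separation must not create it. That rules out blue-native PAGE as my main assay, since Coomassie G-250 can knock F1 off Fo. Reports of this are qualitative, and not every sample suffers, but I cannot assume equal damage in both groups. A detergent series would leave the suspect in every lane. I will use high-resolution clear-native PAGE, where mixed micelles charge the proteins.

First I need to titrate dodecyl maltoside (DDM), beginning at 1–2.5 g per gram of protein, and fix one ratio for all pellets. Extraction takes 15 minutes on ice in 50 mM bis-tris at pH 7.0 with 1 M 6-aminocaproic acid and 0.5% DDM. After clearing at 16,000 × g for 20 minutes, I will mix in 50% glycerol and 0.1% Ponceau S, each at one-tenth volume. I must check that no shared buffer contains Coomassie.

Next I will put 5–10 µg per well on a 3–12% gradient beneath a 3% stack. My cathode solution will be 50 mM Tricine and 15 mM bis-tris plus 0.05% sodium deoxycholate and 0.02% DDM, and my anode solution 50 mM bis-tris-HCl, both around pH 7.0. At 4°C, with a 15 mA limit, I will start at 100 V and go to 200 V after the stack. Losing the front would lose free ATP5A and inflate my answer, so I will stop in time.

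On the ATP5A blot I expect intact enzyme around 610 kDa, F1 around 390 kDa and perhaps an incomplete form around 550 kDa. I will report intact signal over total lane signal as an approximate measure.

Before trusting it, I want ATP8 in the intact band and hardly any F1 in healthy untreated cells. One extract can also go on a blue gel, purely to see whether the dye adds F1.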